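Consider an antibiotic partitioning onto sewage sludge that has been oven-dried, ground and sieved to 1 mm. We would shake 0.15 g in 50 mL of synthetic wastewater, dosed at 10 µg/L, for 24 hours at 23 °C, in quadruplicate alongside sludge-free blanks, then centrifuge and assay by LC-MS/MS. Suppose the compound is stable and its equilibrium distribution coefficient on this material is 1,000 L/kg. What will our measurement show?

Your solids loading is 3 g/L, so a coefficient of 1,000 L/kg puts three parts on the sludge for each part in solution. That leaves 2.5 µg/L at equilibrium, which is a comfortable depletion to measure, and your blanks will reveal losses to the tubes.

The main question is whether 24 hours allows diffusion into the grains. With a rough sorption-retarded diffusivity of 10⁻⁹ cm²/s, grains 0.2 mm across equilibrate within about half a day, whereas intact 1 mm grains need several days. If nearly all your material stayed that coarse, you could read about half the true value. However, 1 mm is the upper size limit of a ground powder containing many fines, and dried sludge swells and partly breaks up when shaken in water. Depletion of the solution also speeds the approach to equilibrium. I would therefore expect only a modest shortfall. Reaching 95% of final uptake would give about 830 L/kg, and a 48-hour tube would reveal any such lag.

You should find roughly 2.5–3 µg/L in the supernatant, with about 70–75% sorbed. That gives a coefficient close to 1,000 L/kg, perhaps slightly below, and a fair estimate for this dried material.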